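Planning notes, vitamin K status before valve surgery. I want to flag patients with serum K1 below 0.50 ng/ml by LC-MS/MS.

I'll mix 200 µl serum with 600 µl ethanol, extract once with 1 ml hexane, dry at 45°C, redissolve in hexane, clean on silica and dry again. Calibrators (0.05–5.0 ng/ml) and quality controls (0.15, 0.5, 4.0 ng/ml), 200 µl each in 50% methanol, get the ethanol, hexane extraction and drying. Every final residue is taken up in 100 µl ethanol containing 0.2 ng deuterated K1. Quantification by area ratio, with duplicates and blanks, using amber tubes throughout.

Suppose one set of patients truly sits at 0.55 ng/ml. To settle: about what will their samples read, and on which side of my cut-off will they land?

Follow a K1 molecule from a patient's serum. Ethanol releases it from its lipoprotein, and it gets one chance to enter the hexane or stay behind with the precipitate and aqueous ethanol. In amber tubes it should survive drying at 45°C. It must then redissolve, bind to silica, elute in the collected fraction and be dried again. Only then does it meet the deuterated standard, which corrects for injection and ionisation but for none of the earlier losses.

A calibrator molecule has an easier journey, with no protein or lipid to escape and no silica step. Losses shared by both routes cancel, but silica losses and any extra extraction loss from serum fall on patients alone. A relative loss of just over 9% takes 0.55 below 0.50 ng/ml. As rough estimates, silica recovery might be 80–90% and serum extraction 80–100% as efficient as calibrator extraction, giving about 65–90% overall. Your quality controls travel with the calibrators, so they would pass regardless.

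At the ion source, the patient's molecule also meets residual serum lipids that the methanol calibrators lack. By then, however, the deuterated standard is eluting alongside it and is suppressed almost equally, so this should barely move the ratio.

I would expect these patients to read roughly 0.4 ng/ml, plausibly 0.35–0.50, and so to be wrongly flagged as below your cut-off. The exact figure needs a recovery measurement. Add the deuterated K1 to serum, calibrators and controls at the start, let it equilibrate before extraction, and take everything through silica. Then confirm accuracy with a serum-based control near 0.50 ng/ml, after which these samples should read close to 0.55.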